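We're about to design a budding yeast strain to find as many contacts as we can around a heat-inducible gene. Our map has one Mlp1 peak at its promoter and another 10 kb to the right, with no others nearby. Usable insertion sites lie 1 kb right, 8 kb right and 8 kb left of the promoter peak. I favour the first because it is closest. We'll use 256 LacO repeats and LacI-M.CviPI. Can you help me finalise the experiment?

Choose the site 8 kb to the left. Both Mlp1 peaks mark pore attachments, and what counts is the distance to whichever is nearer. Your favourite site is 1 kb from the first, while the site 8 kb to the right is only 2 kb from the second. Inside roughly 3 kb, expect a several-fold to greater than tenfold reduction in distant contacts compared with a spacing of 6–9 kb, probably because attachment restrains movement. You would still get a healthy local signal, so that check wouldn't alert you.

Integrate the repeats at the left site, induce the fusion for two hours in 2 nM β-estradiol, and map methylation against a no-array control. Score contacts beyond 30 kb or on other chromosomes as distant.

You will gain breadth at some cost in specificity, because many hits will be pore-associated regions that unrelated viewpoints detect too. They should not be written up as partners of the heat-inducible gene. Order primers for the left site and name the dataset after that position.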